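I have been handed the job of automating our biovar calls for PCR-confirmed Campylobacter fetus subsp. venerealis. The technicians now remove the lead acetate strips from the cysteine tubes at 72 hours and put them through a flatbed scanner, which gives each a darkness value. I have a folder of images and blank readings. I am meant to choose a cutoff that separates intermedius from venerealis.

I should keep the strips incubating to day five and have the software label 72-hour negatives as pending. About one in five intermedius cultures leaves the paper white at three days, and I cannot count on any cutoff to detect blackening that has not happened yet. Two more days reveal most of them.

Strips that darken by either time, with clean blanks, will count as intermedius. The rest will trigger L-cysteine transporter PCR, where 714 bp means intermedius and 310 bp means venerealis. Support for this timing is thin, so I will check our first batches against PCR.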